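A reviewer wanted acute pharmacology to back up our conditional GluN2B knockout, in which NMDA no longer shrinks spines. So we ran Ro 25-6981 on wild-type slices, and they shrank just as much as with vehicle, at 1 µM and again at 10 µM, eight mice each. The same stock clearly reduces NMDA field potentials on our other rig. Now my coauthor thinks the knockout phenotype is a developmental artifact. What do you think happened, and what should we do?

My best bet is that shrinkage needs agonist binding to GluN2B but not its current. Ro 25-6981 inhibits gating allosterically and leaves that binding intact, whereas the knockout removes both the binding site and the C-terminal tail that carries the signal. Your results therefore need not conflict.

Alternatively, triheteromeric GluN2A/GluN2B receptors, which Ro inhibits only partly, may pass enough current. A developmental effect comes third, though it is more plausible with early Cre expression.

I would skip further Ro experiments and do the following:

1. In wild-type slices, compare vehicle with 2 µM conantokin-G, which competes at the GluN2B glutamate site, applied 40 minutes before recording and throughout. It should largely prevent shrinkage in juvenile CA1, though other preparations are less certain. If shrinkage persists, check that the peptide cuts isolated NMDA field potentials by roughly two-thirds.
2. Alongside, compare 50 to 100 µM D-AP5 and 100 µM 7-chlorokynurenate, which blocks opening through the glycine site. If only AP5 prevents shrinkage, signaling is flux independent. If both do, suspect residual current under Ro. Verify current block on the imaging rig, and confirm with MK-801.
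3. Delete GluN2B in mature floxed mice with sparse AAV-Cre, allowing about three weeks. Losing shrinkage while Cre-negative neighbors retain it would answer your coauthor directly.
4. If you need more, rescue with wild-type, pore-dead or tail-mutant GluN2B to separate conduction from scaffolding.

Report the Ro result to the reviewer alongside the first three experiments. Block by conantokin-G would supply the acute pharmacology and argue against a developmental artifact, but its selectivity is incompletely characterized, so the genetics remains your stronger evidence for the subunit.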